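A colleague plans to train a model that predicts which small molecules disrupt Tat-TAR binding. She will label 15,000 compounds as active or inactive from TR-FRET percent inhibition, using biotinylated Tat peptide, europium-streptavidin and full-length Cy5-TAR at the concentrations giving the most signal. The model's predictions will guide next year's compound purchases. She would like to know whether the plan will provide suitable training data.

She should switch to FLAG-tagged peptide, europium anti-FLAG and the 31-nucleotide Cy5 hairpin before collecting training data. Both streptavidin detection and full-length TAR give strong signal without the binding bulge, so her model could learn real inhibitors as inactive. The replacement is dimmer, but inhibitors suppress it.

Before tuning concentrations, she should verify that identically labeled binding-site mutants lose most of the signal, that excess unlabeled wild type competes, and that unlabeled mutants do not. Only a design meeting those conditions should supply her labels.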